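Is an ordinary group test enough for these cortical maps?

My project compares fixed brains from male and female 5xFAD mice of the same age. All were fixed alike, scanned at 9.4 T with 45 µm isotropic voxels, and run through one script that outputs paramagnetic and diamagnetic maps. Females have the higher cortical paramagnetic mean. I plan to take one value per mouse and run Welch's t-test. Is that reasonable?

Best answer: Separated susceptibility values reflect voxel size as well as tissue. When fixed amyloid mouse cortex is reconstructed with DECOMPOSE-QSM at coarser resolution, its paramagnetic mean climbs while its diamagnetic magnitude drops. That can imitate extra iron when one group has larger voxels than the other. Your males and females were all scanned at 45 µm and processed alike, so there is no such mismatch, and your plan is reasonable.

Outline the same cortical region in each brain, preferably blind to sex, and leave out vessels and artifacts. Average the paramagnetic values within each mouse, then run Welch's test on those averages. Show the individual animals and give the difference between sexes with its confidence interval. It helps readers to see the diamagnetic magnitude and net susceptibility alongside it.

If the test supports the difference, describe it as higher cortical paramagnetic susceptibility in females, measured at 45 µm. The component is not specific to iron, so a claim about iron itself would need support from histology.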